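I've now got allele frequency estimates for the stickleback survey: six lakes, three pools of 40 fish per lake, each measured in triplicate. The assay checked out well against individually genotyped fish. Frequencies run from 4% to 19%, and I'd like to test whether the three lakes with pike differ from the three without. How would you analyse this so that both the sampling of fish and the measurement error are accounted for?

Treat the lake as the unit of replication, since pike presence varies between lakes. Average the triplicates for each pool, average the three pools for each lake, logit-transform those six frequencies, and run a two-sample t test with four degrees of freedom. The scatter among lakes already includes fish sampling and measurement error, so both are accounted for.

To see what each contributes, fit a mixed model to the 54 logit readings, with pike fixed and lake and pool within lake random. In R's lmerTest, that is lmer(y ~ pike + (1|lake/pool)), with Kenward-Roger degrees of freedom. The pool term captures fish sampling and unequal DNA contributions, and the residual captures assay error. With your balanced design, the pike test should be essentially the same.

As a check, sampling 80 alleles at a frequency of 10% gives a standard deviation of 3.4 percentage points per pool, or 1.9 per lake. Much greater scatter among pools suggests uneven pooling or family structure.

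Plot all six lakes and report the effect with its confidence interval. Power is low, and an exact permutation test cannot go below a two-sided P of 0.1. Shared ancestry could also mimic a pike effect, so compare neutral markers if you have them. Any further effort is best spent on more lakes.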